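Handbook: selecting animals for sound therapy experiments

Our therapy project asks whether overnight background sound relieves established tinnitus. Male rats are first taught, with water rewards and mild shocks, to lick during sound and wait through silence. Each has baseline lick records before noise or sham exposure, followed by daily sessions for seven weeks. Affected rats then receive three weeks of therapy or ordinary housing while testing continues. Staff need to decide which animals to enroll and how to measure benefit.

The usual approach is to stop shocking after exposure so that rats cannot learn to treat tinnitus as silence. However, unpunished rats lose their suppression, and even shams rise above baseline. You would enroll animals with nothing to treat and measure benefit on a drifting scale.

1. Fix the task before baseline, so that later scores are comparable. Shuffle about 200 sound and 50 silent eight-second trials, using five bands. Give water for every third sound lick only.
2. Find the weakest one-second shock that interrupts each rat's spout contact, generally 0.25–0.75 mA. Allow two shock-free seconds at the start of silence. Punish no more than half of silent licks, up to twice per preceding band and ten times per session. Tinnitus-like licking can persist under these limits.
3. **Hold this schedule and current constant through screening and therapy, including in shams.** This step matters most, because it keeps the baseline meaningful.
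4. Score licks per silent trial by preceding band. Omit lick-free runs starting with a sound trial, since inactivity would resemble a cure.
5. Use the upper limit of four stable baseline sessions, about one lick per trial, as the cutoff. Enroll rats consistently above it in at least one band through weeks five to seven, because early positives often remit.
6. Confirm stable shams, unchanged sound licking, and similar hearing thresholds in positives and negatives, to guard against other explanations.
7. Check that negatives can respond by testing three hours after intraperitoneal salicylate at 350 mg/kg, with a saline control. Expect a rise that resolves within five days.
8. Randomize enrolled rats and compare the change in silent licking between arms. The untreated arm is essential because remission or relearning can also lower scores.

Support for this schedule extends to seven weeks in males exposed bilaterally while awake, without independent confirmation of tinnitus. Keep checking sham stability during therapy.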